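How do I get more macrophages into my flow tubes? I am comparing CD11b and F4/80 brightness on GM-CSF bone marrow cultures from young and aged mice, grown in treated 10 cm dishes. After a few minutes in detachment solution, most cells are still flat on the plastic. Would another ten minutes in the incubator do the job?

Keep the dishes on the bench and recover the stubborn cells with a scraper. Even Accutase, despite its gentle reputation, reduces CD11b staining during a longer, warm digestion, and you would still have to scrape roughly half the cells. Young and aged cultures might lose different amounts, distorting your comparison. Avoid trypsin too, because it markedly lowers F4/80.

1. Wash the dish with PBS lacking calcium and magnesium.
2. Apply 4 mL of Accutase for ten minutes, entirely at room temperature, with no extension.
3. Pipette released cells into cold medium containing 10% serum.
4. Gently scrape everything else into cold PBS and combine the fractions.
5. Pellet for ten minutes at 300 × g, wash, and add your viability dye and antibodies.

Support for this timing is modest, so also scrape some sister dishes after 15 minutes in EDTA on ice. For each marker, calculate the Accutase-to-EDTA intensity ratio in equivalent live gates. A shortfall from one that exceeds replicate scatter calls for briefer digestion or EDTA alone. Inspect viability and subset frequencies as well, since even unwarmed Accutase can shift subsets and F4/80.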